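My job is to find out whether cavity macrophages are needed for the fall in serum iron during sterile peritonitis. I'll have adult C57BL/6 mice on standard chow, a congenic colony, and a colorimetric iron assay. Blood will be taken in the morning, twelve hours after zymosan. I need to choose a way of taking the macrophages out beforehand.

Intraperitoneal clodronate liposomes come to mind first. But I'd be inferring one population's job from a treatment to which its relatives are also vulnerable. If relatives influence the same measurement, their part gets folded into the answer. Sea urchin workers see this when a little too much of the BMP inhibitor Smad6 also suppresses Nodal responses, probably through similar signalling components, and enlarges the phenotype.

Which relatives matter for iron? Kupffer cells recycle it, and they capture liposomes that reach the blood. Losing them could shift both baseline iron and its fall, and I might announce a cavity function that belongs to the liver.

Could I titrate my way out, as the embryologists do? I can't count on it. At 0.0625 mg, about a sixteenth of the conventional dose, cavity residents disappear without overt neutrophilia, but so do most Kupffer cells within 24 hours. Some omental macrophages apparently go too. Waiting brings TIM4-negative replacements, so normal totals won't reassure me.

I'll use that dose to limit inflammation, and record counts and TIM4 fractions in lavage, liver and omentum at 24 hours, challenge and endpoint. One depleted group will get 100,000–200,000 congenic cavity macrophages on day eight, before zymosan. I'll check where they lodge, and credit them only if they restore the iron response.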